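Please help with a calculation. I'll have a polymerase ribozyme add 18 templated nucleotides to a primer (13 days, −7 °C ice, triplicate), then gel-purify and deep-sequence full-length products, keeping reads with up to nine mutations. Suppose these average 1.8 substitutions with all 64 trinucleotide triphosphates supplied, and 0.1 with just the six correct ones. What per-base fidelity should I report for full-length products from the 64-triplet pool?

A triplet polymerase builds your 18-nucleotide product in six additions. With all 64 triplets present, correct and incorrect substrates compete at each step, so substitutions reflect the ribozyme's selectivity. With only the six correct triplets, there is little opportunity for misincorporation, and the substitutions mainly estimate background from library preparation and sequencing.

The nine-mutation cutoff would matter if many reads lay near it, but it falls in a wide gap. Your copies average 1.8 substitutions, while an unrelated 18-mer would average about 13.5, and only roughly 2% of random sequences would pass. Even allowing for errors clustering within triplets, a real copy would need at least four of its six triplets to be wrong, most at several positions, to be discarded. Moving the cutoff by one or two should barely change the mean.

The observed error rate is 1.8/18 = 10% per base, giving 90.0% fidelity. The control gives 0.1/18, or about 0.56% per base. Subtracting that leaves 1.7/18 = 9.4% errors, or 90.6% fidelity.

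Report **about 90.6% per-base fidelity after background correction (90.0% uncorrected)** for full-length products from the 64-triplet pool. Calculate it separately for each replicate, give the mean and standard deviation, and state in the methods that it counts substitutions in reads with up to nine mutations.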